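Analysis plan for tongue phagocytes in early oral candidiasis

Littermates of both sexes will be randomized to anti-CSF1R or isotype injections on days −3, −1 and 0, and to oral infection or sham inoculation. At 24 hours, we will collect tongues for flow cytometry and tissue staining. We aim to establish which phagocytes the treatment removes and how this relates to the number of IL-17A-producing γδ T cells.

The primary depletion endpoint will be Langerin⁺ dendritic cells per tongue. We expect these to be largely lost, with Langerin⁻ macrophage-like cells remaining close to control numbers. A macrophage endpoint borrowed from other organs could therefore misclassify effective treatment as failure.

We will analyse trypsin-containing digests to capture intraepithelial cells. Live CD45⁺CD11c⁺MHCII⁺ events will be assigned to four Langerin/CD11b subsets and quantified with beads. CD64 will not determine lineage, because tongue Langerin⁺ cells express it highly alongside the dendritic cell factor Zbtb46. Ly6C⁺CCR2⁺ recruits will be reported separately so that they do not mask resident loss.

For each subset, we will report the ratio of infected treated to infected isotype counts, with a confidence interval. Sham groups will measure resident depletion directly, and epithelial sheets will verify Langerin⁺ loss. Prior evidence is limited, and nonsignificance will not be read as complete sparing.

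If selective depletion is confirmed, any reduction in IL-17A producers will be provisionally attributed to Langerin⁺ cell loss. Altered survivor function and macrophages outside our gate will remain untested.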